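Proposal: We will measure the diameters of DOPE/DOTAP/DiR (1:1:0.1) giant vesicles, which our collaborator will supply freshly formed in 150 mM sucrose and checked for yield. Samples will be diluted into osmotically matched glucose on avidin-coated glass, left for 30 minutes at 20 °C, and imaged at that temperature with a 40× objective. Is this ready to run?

Review: I paused over the use of a heavily labelled mixture at room temperature, since an abundant additive can change how membranes associate without making them any less fluid. In this composition the dye promotes connections between stacked bilayers from about 20 °C. That probably explains why electroformation gives essentially nothing unless it is done near 3 °C.

The obstacle only arises, though, when a dried stack has to separate into vesicles. Your plan has no such step, because the vesicles arrive already made, and once formed they can be imaged at room temperature.

It is ready, and you need no chilled stage. Coat the glass with 1 mg/mL avidin for 10 minutes, rinse, and let the samples settle at 20 °C as proposed. Measure each sedimented vesicle at its equator, including any that have bright domains or show no visible flickering.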